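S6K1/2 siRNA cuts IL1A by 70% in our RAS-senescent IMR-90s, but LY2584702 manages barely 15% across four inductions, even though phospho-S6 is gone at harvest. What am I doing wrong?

Probably nothing. In RAS-senescent IMR-90s, LY2584702 can clear phospho-S6 yet lower IL1A only slightly, while knocking down either kinase lowers cytokines with little change in phospho-S6. Your blot confirms that the drug is active but doesn't predict IL1A, so plan further inhibitor experiments around your 15%.

The reason for the gap is unresolved. If you need to pursue it, I'd consider these explanations, in this order.

1. The drug may leave some S6K activity, particularly S6K2. LY2584702 is best characterised against S6K1, and losing phospho-S6 doesn't prove that every substrate is affected. Knock down each kinase separately, with and without drug, and try three and ten times your dose while watching viability, though any extra effect could be off target. If S6K2 siRNA lowers IL1A on top of the drug, S6K2 is doing something the inhibitor misses.

2. The protein may matter independently of its kinase activity, since the drug leaves it in place, although a purely structural role is doubtful. Test this by restoring siRNA-resistant wild-type or kinase-dead S6K at near-endogenous levels. Rescue by both supports a noncatalytic role, rescue by wild type alone means activity matters, and rescue by neither points to an off-target effect.

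3. The timing may differ. If you transfect before induction but add drug later, the IL-1 feedback loop may already be running. Start both together, replenish drug daily, and blot early in the course and just before a feed, since harvest shows only one moment.

4. Part of the siRNA effect may be off target, although a large drop is expected. Test at least two independent duplexes per gene, individually, at about 5 to 10 nM. IL1A suppression should track loss of the kinase itself. Also check RAS levels, p16 and EdU incorporation, because weakening the induction would lower IL1A too.

The quickest way through is one induction with control, S6K1, S6K2 and combined siRNAs, using new duplexes, each with DMSO or drug from day zero. Include 20 nM rapamycin as a positive control. It suppresses activation of both kinases, although it also acts through 4E-BP1. Measure IL1A, IL1B and IL6 mRNA, and blot both kinases plus phospho-S6 Ser240/244, which is more specific than Ser235/236 in RAS cells because RSK also phosphorylates the latter.

If the duplexes disagree, use CRISPR interference as an independent check. For now, report both results without claiming that kinase activity is either required or dispensable.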